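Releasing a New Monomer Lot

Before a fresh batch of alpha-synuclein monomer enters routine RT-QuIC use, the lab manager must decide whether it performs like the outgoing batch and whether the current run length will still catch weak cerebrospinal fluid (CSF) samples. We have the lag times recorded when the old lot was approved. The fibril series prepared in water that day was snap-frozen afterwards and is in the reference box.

The usual shortcut is to rerun the saved series and compare with the archived lags, but this can pass a sluggish lot. Water-diluted fibrils can seed much faster after a single freeze-thaw, and faster still after five, especially at the dilute end that sets run length.

1. Dilute an unused aliquot of concentrate and test both lots side by side, so that seed handling is identical.
2. Include a series in seed-negative CSF. It matches routine samples, and seeds in CSF show no evident response to freezing.
3. Challenge both lots with one low dose in several donors' negative CSF, alongside buffer. Laboratories differ on whether CSF promotes or suppresses seeding, and donor variation makes lag-derived amounts approximate.
4. Compare lots within each donor, and set the duration beyond the slowest donor's lag, checking that unseeded wells stay flat. A cutoff taken from thawed water standards could end runs before weak samples rise.
5. Keep the saved series for practice only, and run it once beside a fresh one. Support for the freezing effect is narrow, so its size needs measuring with our preparation.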